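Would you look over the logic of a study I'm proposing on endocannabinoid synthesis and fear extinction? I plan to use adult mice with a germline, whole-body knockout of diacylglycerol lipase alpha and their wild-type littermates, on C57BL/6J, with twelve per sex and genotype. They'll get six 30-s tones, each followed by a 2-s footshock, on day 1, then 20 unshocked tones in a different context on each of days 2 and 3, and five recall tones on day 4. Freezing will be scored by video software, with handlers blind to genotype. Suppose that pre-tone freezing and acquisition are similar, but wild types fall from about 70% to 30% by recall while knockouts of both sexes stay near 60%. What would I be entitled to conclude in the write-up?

You could conclude that constitutive loss of diacylglycerol lipase alpha impairs extinction of cued fear in both sexes, provided that the genotype-by-session analysis supports the pattern. You could describe this as consistent with a role for 2-AG synthesis in extinction.

The logic is sound. Littermates control for background and rearing, and blinded handling with automated scoring limits bias. Similar pre-tone freezing argues against general immobility, while similar acquisition argues against stronger initial conditioning. Knockouts staying near 60% after 40 unshocked tones, while wild types reach 30%, is a substantial deficit.

The enzyme is absent throughout development, when 2-AG helps to guide axons, so altered wiring could contribute. That would change the explanation for the deficit, but the deficit would still be caused by loss of the gene. State in the discussion that the design does not establish when or where the enzyme is needed. Adult deletion or acute inhibition would be the follow-up for that narrower claim, and you need neither to report this one.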